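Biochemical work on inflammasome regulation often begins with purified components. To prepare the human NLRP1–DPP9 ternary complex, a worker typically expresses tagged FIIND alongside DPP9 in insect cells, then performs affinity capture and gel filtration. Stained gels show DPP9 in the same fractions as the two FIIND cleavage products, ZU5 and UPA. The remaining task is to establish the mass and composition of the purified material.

Cleavage leaves ZU5 and UPA firmly joined, so this preparation lacks the additional free UPA that ternary assembly requires. Weak binary binding explains the copurification, but fails on dilution during SEC–MALS, leaving DPP9 dimer near 200 kDa.

Supply UPA from its own construct, with SUMO joined directly to residue 1213. Cellular proteases then uncover the N-terminus that enters DPP9's active site. Because findings are not uniform across laboratories, measure preparations made with and without this construct. Fit partly resolved peaks separately, looking for a UPA-dependent species of about 250–265 kDa.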